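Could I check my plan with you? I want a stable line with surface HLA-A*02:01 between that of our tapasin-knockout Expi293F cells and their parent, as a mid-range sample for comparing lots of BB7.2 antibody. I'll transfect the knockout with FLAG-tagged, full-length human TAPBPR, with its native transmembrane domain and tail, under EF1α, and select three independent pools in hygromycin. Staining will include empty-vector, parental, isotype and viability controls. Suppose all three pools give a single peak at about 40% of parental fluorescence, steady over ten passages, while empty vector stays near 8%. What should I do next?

What matters for your purpose is whether these cells carry a reproducible, intermediate amount of the BB7.2 epitope, and whether a weaker antibody lot would read as weaker on them.

TAPBPR will probably load a somewhat different peptide repertoire from tapasin, which would matter if the antibody saw only a narrow subset of complexes. BB7.2, however, recognises the alpha-2 domain of folded A2 across a broad range of peptides, and every lot will meet the same mixture. Overexpressed TAPBPR can also reach the surface and promote peptide exchange there, but you aren't adding peptide, and any effect of ordinary medium is already included in your steady readings. You don't need to establish how the rescue works to use it.

A value of 40% could in principle be an average of bright and negative cells, or a temporary stop on the way to silencing. Single peaks rule out the first, and ten stable passages in three independent pools argue strongly against the second. With empty vector at 8%, selection alone doesn't explain the rise. Cloning would therefore cost weeks without giving you anything you need.

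That leaves how fluorescence follows binding. Your pools sit fivefold above the knockout control and two and a half times below the parent, so they are clear of both background and the detector's ceiling. Antibody in excess is a different matter, because once the sites are filled, a lot that has lost half its activity can look just like a good one. That applies to any cell line, whatever its expression, and affects only how you run the comparison.

I'm confident you would have the sample you wanted. Pick the pool with the tightest peak, expand it and freeze a good-sized bank alongside the parental and empty-vector cells. Then start comparing lots, staining equal cell numbers side by side over a dilution series that extends below saturation.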